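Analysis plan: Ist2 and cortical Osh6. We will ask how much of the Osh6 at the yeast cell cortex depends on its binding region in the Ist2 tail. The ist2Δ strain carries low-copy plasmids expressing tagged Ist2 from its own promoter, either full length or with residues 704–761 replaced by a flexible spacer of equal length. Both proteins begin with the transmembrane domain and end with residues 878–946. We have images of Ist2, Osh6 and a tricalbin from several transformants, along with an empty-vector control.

Compare the mutant directly with full-length Ist2, using the constructs as built. For each cell, divide background-subtracted cortical Osh6 intensity by cytosolic intensity. Average within each transformant and treat transformants as the replicates. The empty vector supplies the baseline, and some cytosolic Osh6 is expected even with normal Ist2.

A tail mutant becomes hard to interpret when it leaves the long disordered linker attached at only one end. Ist2 lacking its plasma-membrane-binding end can mislocalize and appear to aggregate, so its phenotype may simply reflect lost functional protein. Moving Osh6 to the general ER would therefore need another design, such as an untested graft of the binding region onto an ER resident. Our substitution is internal and preserves both anchors and the distance between them, so no such redesign is needed.

Results on free linkers are mixed across labs, and we will check our own proteins in the routine images. If both give comparably bright peripheral patches overlapping the tricalbin, we will attribute any drop in cortical Osh6 to the replaced region.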